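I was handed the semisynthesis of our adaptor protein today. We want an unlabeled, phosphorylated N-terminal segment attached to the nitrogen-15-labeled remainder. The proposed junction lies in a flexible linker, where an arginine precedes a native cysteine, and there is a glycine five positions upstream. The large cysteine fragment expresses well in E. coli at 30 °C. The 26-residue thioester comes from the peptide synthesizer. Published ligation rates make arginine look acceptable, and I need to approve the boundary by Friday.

I should keep the arginine junction and ligate as usual. I would start with glycine if this thioester came from an Mxe GyrA fusion, because Arg, Lys and Gln junctions can lose nearly half their material to hydrolysis in the cell. Even that preference varies between labs and needs a pilot gel. But my thioester is synthetic, so it never meets an intein or a cell. Moving the boundary would only introduce an unnecessary cysteine mutation. I will confirm the peptide's mass, try a small ligation, and scale up.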